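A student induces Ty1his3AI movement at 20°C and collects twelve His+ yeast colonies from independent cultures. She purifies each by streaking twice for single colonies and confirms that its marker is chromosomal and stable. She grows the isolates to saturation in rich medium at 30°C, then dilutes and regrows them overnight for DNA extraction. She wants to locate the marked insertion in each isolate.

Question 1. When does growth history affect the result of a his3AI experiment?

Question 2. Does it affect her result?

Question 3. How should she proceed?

Answer 1. The His+ share of a mixed population is not a permanent record of insertions. It declines as cells double during regrowth, and apparent rates can be about sixfold lower in early stationary phase than in mid-exponential phase. Anyone measuring mobility should therefore harvest exponential cultures after equal doublings and plate them without outgrowth.

Answer 2. It does not. Each of her cultures descends from one purified His+ cell, so essentially every cell carries the same stable insertion. There is no unmarked population to gain ground, and she is not estimating a frequency or rate. Extra doublings change how much DNA she recovers, but they leave the insertion at the same chromosomal position.

Answer 3. She should extract DNA from the overnight cultures as planned. She can then amplify the junctions between each marked element and its flanking DNA, sequence them, and align the reads to the yeast genome. She has no need to match doublings among isolates or to catch the cultures in exponential growth.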